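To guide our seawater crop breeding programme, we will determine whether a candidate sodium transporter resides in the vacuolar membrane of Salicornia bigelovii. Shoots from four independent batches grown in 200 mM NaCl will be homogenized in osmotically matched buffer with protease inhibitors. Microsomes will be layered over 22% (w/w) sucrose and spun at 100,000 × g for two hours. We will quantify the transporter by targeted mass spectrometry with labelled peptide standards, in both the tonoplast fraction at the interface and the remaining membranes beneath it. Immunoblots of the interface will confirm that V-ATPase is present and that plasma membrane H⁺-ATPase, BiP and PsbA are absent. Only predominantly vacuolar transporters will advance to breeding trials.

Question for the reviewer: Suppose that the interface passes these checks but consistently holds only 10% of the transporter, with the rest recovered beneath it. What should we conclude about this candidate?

The proposed immunoblots establish that the interface contains reasonably clean tonoplast. They do not establish how much of the total tonoplast reaches it, and the meaning of the 10% figure depends on that recovery.

A 22% sucrose cushion retains vesicles lighter than about 1.09 g/mL. This suits the light tonoplast of many familiar plant tissues, but the shoots here come from a succulent halophyte that stores large amounts of sodium in its vacuoles. Its tonoplast may differ in lipid composition or carry a heavier load of pumps and transporters, and a modest increase in density would send much of it through the cushion. The interface would still pass every stated check. Meanwhile, the material beneath would contain tonoplast mixed with plasma membrane, ER and thylakoids, so finding the transporter there would assign it to no particular compartment.

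Several other explanations are less persuasive. Labelled peptide standards make a large difference in detection between fractions unlikely. Protease inhibitors and recovery of the remaining transporter argue against degradation, while matched buffer limits osmotic damage without ensuring that vesicles float. Agreement across four batches excludes an occasional poor preparation, but an unsuitable density cutoff would fail consistently.

Two readings therefore remain. If the interface holds only about 10% of the tonoplast, the result is just what a wholly vacuolar transporter would give. If it holds most of the tonoplast, the transporter probably resides mainly elsewhere. I cannot say which applies, but I am confident that the present measurements do not distinguish them.

I would conclude that the candidate's location is unresolved, and would not reject it. The applicants should add peptides from integral tonoplast markers, such as the vacuolar pyrophosphatase and a membrane subunit of V-ATPase, to their existing assay and quantify them in both fractions. If these markers mostly float while the transporter sinks, the candidate can fairly be dropped. If they sink too, the cushion has failed to collect the tonoplast, and the breeding decision should rest on whether the transporter follows those markers, apart from the other membranes, across a continuous gradient.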